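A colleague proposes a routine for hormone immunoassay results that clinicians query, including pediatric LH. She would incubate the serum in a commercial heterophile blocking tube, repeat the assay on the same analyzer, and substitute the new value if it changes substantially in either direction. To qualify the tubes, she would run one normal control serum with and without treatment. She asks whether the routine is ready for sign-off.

The routine needs revision, chiefly because it accepts increases as corrections. Scantibodies tubes falsely elevate Beckman DxI 800 LH in a substantial minority of children whose results conflict with clinical findings. Roughly a quarter of these sera double or more, and a few increase tenfold to fortyfold, although the same treated material changes little on a Roche Cobas e601. Her rule could replace a low result with a badly wrong high one. Other hormones, analyzers and blockers are not necessarily spared.

The single control offers little protection. Most sera hardly change even on the affected assay, so hers would probably pass.

She should qualify the tubes with about 12 to 15 leftover low-concentration sera, including some that raise no clinical suspicion. Each should be measured after one hour in a blocking tube and after one hour in a plain tube. If any repeatably doubles only with blocker, she should stop treating blocked values as corrected and use a second platform. She should also read the assay insert. If it lists anti-mouse components, a second platform comes before reliance on a mouse-derived blocker.

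For each queried patient, she should measure untreated and treated aliquots on her analyzer and on one of different design. The comparison must be made sample by sample, because an overall test can miss enormous individual discrepancies, and it must allow for the ordinary offset between methods.

A high reading that falls into agreement fits with successful blocking. One that rises well above the second platform's readings must never go out as corrected. Where untreated results stay discordant, she should ask the manufacturer to investigate, including with blockers for alkaline phosphatase interference if the assay uses that label.

Return the routine for these changes, and sign it off once it requires second-platform confirmation of every increase, however clean the qualification.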